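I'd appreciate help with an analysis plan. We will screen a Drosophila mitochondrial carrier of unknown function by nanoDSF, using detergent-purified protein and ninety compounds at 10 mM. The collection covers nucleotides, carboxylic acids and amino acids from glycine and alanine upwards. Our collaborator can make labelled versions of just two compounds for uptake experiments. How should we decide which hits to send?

You'll be choosing winners from a ranking made on one protein. Such a list always has a top, even when the right compound was never included, and substances that stabilize proteins generally can fill those places. They may also resemble each other, which makes the ranking look meaningful. Both of your labelled compounds could end up being spent on that kind of hit.

Glycine and alanine are known examples. Even at 10 mM they can give a mitochondrial carrier an extra 0.5–1°C or so, unconnected with its substrate, and the cause hasn't been identified. Their agreement with each other, their repeatability and the failure of everything else would not qualify them.

Choose by selectivity across proteins. Assemble several carriers with known substrates unrelated to your hits, such as the phosphate and oxoglutarate carriers for an amino acid. Melt them beside your target with each hit at 10 and 50 mM under matched conditions, subtracting each one's own baseline. Send compounds that stabilize the fly protein while the others stay within the error of independent preparations. If every hit is shared about equally, postpone the labelling and widen the collection.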